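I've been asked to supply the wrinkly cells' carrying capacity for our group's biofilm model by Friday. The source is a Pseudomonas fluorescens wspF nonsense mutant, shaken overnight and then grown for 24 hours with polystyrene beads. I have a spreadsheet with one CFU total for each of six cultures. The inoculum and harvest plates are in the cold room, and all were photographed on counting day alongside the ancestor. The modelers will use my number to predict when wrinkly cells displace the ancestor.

First I must rescore the photographs, splitting every inoculum and harvest count into wrinkly and smooth. Averaging the spreadsheet would assume that everything on a bead stayed wrinkly. Yet two days can leave around a third of colonies smooth, probably through suppressors that cut matrix costs. That would make my parameter about 1.5 times too high. Support for that proportion is slim, so I won't use it as a blanket correction.

For each culture, I'll calculate f = smooth / (smooth + wrinkly), then wrinkly CFU per bead = total CFU per bead × (1 − f), using the harvest value. A high inoculum f would point to the overnight, while a later rise would point to the bead incubation.

I'll also ask how dispersal was checked, because wrinkly clumps inflate f, and restreak a few smooth colonies.

The modelers will get totals, wrinkly counts, and both fractions. I must tell them that this is wrinkly abundance within a mixture at 24 hours, which may differ from a pure population's capacity. Their model may need a smooth derivative class.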